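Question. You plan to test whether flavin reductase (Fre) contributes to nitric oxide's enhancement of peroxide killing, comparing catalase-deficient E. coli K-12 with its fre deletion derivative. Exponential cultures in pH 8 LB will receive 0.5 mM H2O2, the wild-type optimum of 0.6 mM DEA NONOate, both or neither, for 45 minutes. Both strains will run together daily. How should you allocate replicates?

Model answer. Day-to-day variation is the obvious concern, but running the strains together keeps it from biasing the comparison.

More important, the dose comes from a background with an additional target. Removing a target can leave an agent's other actions in balance, and replication cannot recover a signal that has cancelled out.

The Fre route depends on respiratory arrest, which is complete near 0.03 mM donor. Higher doses help in wild type by inhibiting catalase, but also protect, possibly through iron binding. At 0.6 mM, probably neither mutant would show sensitization, and Fre could be wrongly dismissed.

Since the wild-type dose can conceal this pathway, spend the first cultures on lowering it. Test 0, 0.06, 0.15 and 0.6 mM donor in the catalase-deficient parent, with and without 0.5 mM H2O2. Then concentrate independent, paired replicates where sensitization is clear, probably at 0.06 mM, using the pilot's scatter to set their number. At that dose, deleting fre should nearly abolish the effect.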